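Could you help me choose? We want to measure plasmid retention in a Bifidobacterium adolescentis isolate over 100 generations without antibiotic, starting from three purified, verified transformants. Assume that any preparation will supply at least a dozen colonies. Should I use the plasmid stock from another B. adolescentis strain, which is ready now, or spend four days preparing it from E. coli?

Use of a second strain's DNA always makes me pause, because incoming molecules carry their maker's modifications, and a new host's defences can react badly to them. Among bifidobacteria, a donor of the same species can do worse than unmethylated DNA from dam⁻ dcm⁻ E. coli, probably by giving methylation-dependent nucleases something to cut. Your stock may well suffer that penalty.

It would be paid on entry, though, and would change only the colony count. You need three colonies and will have twelve or more. By the time they have grown, the plasmid has been copied many times and carries the isolate's own methylation, whatever its origin. The retention curve cannot reflect the donor. Take the stock you have, purify and verify three transformants, and begin passaging.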